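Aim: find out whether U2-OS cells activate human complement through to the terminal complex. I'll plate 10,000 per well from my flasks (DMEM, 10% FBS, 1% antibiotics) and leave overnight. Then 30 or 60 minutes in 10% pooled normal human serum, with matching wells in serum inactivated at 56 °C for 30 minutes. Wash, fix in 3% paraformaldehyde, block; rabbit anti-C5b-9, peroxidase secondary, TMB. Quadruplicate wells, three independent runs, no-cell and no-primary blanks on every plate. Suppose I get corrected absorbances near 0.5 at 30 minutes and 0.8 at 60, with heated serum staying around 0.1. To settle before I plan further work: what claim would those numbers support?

The main question is whether that signal belongs to the cells. Serum can activate complement on coated plastic, and soluble C5b-9 can stick to wells. However, your no-cell blanks measure this, provided they get the same medium and serum. Passive sticking to the cells themselves would have to supply most of a signal five to eight times the heated control after washing, which is unlikely. That control also argues against nonspecific antibody binding and endogenous peroxidase.

Mycoplasma is another possibility, since it attaches to cells, can activate complement and survives routine antibiotics. Its signal would also disappear with heated serum. But explaining your result would take a substantial infection on cells that otherwise activate very little, and nothing you describe suggests one. A routine negative test on the stock is enough to cover it.

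Those numbers would support the claim that U2-OS cells, under your culture conditions, activate human complement through to C5b-9 deposition, in a manner that requires heat-labile serum components and increases between 30 and 60 minutes. They would not identify the initiating pathway, because heating disables all three, or demonstrate membrane insertion and killing, because nucleated cells can tolerate and remove considerable C5b-9. That is a sound basis for further work. I would next compare EDTA with Mg-EGTA serum to see whether the alternative pathway suffices, and add a viability readout if lysis matters to you.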